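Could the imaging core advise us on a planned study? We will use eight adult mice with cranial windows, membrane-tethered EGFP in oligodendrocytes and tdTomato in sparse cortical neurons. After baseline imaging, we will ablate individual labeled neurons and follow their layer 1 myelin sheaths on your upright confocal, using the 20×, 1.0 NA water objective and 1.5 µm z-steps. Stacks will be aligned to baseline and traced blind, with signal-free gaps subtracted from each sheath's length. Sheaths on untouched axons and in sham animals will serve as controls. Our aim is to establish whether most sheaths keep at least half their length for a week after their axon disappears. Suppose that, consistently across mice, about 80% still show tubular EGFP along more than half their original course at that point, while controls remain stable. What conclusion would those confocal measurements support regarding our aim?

The EGFP is in the oligodendrocyte membrane, so it reports the structure whose length you want to measure. My main question is whether that membrane could break down or be replaced and still look like the original sheath.

A degenerating sheath may retract, round up into ovoids or be engulfed by microglia. Retraction would shorten your trace, and separated fragments would leave gaps that you already subtract. Engulfed membrane could fluoresce for a while, but I would expect it to form clumps, move off the original course and fade in acidic compartments. None of these should readily produce a long tube aligned with baseline. A new sheath on a neighboring unlabeled axon might occasionally fool a tracer, but it is very unlikely to reproduce the old path in most cases within a week.

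I also considered whether the optics could hide substantial loss. Axial blur and 1.5 µm steps will merge some closely stacked structures, and very small breaks will go unseen. However, layer 1 is shallow, and its sheaths mostly run parallel to the window for tens of microns. A 1.0 NA objective with ordinary fine pixel sampling should comfortably show whether half of such a length remains. Bleaching or window clouding would tend to make sheaths disappear, and stable controls argue against either being important.

The confocal cannot tell me whether the wraps remain compact, or whether unlabeled axonal remnants lie inside after the tdTomato has gone. Those limits would matter for a claim about normal ultrastructure or completely empty tubes, but a sheath can loosen and still keep its length. Your repeated imaging lets you count the week from the axon's visible disappearance, and consistency across eight mice makes it unlikely that one unusual animal drives the result.

I would be fairly confident that these measurements support your aim: most sheaths, about 80% in this sample, retain more than half their length as tubular oligodendrocyte membrane for a week after their labeled axon disappears. I would go ahead on the confocal as planned.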